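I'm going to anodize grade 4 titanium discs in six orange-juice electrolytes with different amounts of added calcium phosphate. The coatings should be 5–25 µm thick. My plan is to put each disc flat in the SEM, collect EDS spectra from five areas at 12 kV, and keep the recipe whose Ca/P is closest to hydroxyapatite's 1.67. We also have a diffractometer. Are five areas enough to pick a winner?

Picking the face-on ratio nearest 1.67 can discard your mostly hydroxyapatite coating, however many areas you average. These coatings can read several tenths higher face-on than in cross-section, and sections agree better overall with X-ray diffraction (XRD).

Collect your spectra and thin-film XRD patterns first, then mount, section and polish the discs. Run three line scans per coating at 12 kV and calculate atomic Ca/P over the outermost 2 µm. Report both ratios, since the gap's cause is unsettled. Rank on the sections, and keep a recipe only if XRD confirms hydroxyapatite.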